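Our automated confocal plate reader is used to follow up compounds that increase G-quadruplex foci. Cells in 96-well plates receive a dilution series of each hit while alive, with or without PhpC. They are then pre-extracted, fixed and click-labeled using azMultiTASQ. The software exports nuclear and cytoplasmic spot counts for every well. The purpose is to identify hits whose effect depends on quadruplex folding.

1. Reserve PhpC-only wells (P) on every plate, alongside vehicle (V), ligand (L) and combination wells (PL). With this preparation, PhpC can itself lift counts by around half in the nucleus and severalfold in the cytoplasm. Scoring PL directly against L, or normalizing everything to vehicle, could therefore discard a hit whose effect really is suppressed.

2. Dispense 20 µM PhpC, wait one hour, add the ligands and incubate for another four hours. Base decisions on the lowest subtoxic dose that dependably induces spots, because PhpC binds weakly and competes best when it arrives first and faces little ligand.

3. After pre-extraction and fixation, apply 20 µM probe for one hour and click on the dye. Process all wells alike, since PhpC's apparent effect can vary with the protocol.

4. Lock thresholds within each experiment, mask nucleoli and keep the compartments separate, as their baselines can shift by different amounts. Correct outlines manually where dim cytoplasm is missed.

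5. Give each dilution series its own denominator. From mean counts, calculate L/V and PL/P at each dose, followed by R = (PL/P)/(L/V). Flag suppression when L/V is clearly above one and R is below one. Test log R across independent experiments, because wells on one plate are technical replicates. A nonsignificant gap between PL and P cannot replace this test.

6. Require PL − P to be smaller than L − V, and inspect the busiest images. A high baseline compresses ratios even when the ligand adds just as many spots, and merged spots can imitate a weaker response.

7. Record P/V for each plate. The imaging evidence behind this approach is sparse and noisy, so your cells may behave differently.

8. Confirm flagged hits with the same layout and γH2AX staining, which PhpC alone is not expected to alter. This readout may need more ligand, around 10 µM for a pyridostatin control.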